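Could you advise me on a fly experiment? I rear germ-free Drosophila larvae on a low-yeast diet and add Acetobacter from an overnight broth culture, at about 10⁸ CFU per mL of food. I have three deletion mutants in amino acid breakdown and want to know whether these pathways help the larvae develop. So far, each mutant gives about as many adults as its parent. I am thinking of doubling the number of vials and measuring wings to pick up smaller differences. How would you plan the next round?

Spend those extra vials on a much smaller inoculum. A heavy dose of broth-grown cells probably brings ready-made nutrients, so larvae can do well even when the bacteria lack a useful pathway. More vials and wing measurements leave that supply intact. A small inoculum has to build its biomass from the fly food, which puts its metabolism to the test.

1. Run all three mutants and their isogenic parent at about 10³ and 10⁸ CFU/mL in the same experiment. Include uninoculated vials and give every vial equal food. Wash the cells and plate the suspensions to verify the doses.
2. Check that the parent reliably supports development at the low dose. If it does not, titrate upwards and use the lowest dose that works.
3. Start with sterile first instars, ideally housed singly, in about five independent replicates. Record adults, stalled larvae and deaths daily for 14 days, or longer if your diet requires it.
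4. Count viable bacteria in the food over time and in third instars, especially at the low dose. Normal colonisation at one dose does not guarantee it at another.
5. Fit a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`, adding a vial effect if larvae share vials. Compare each mutant with the parent within each dose, correcting for multiple comparisons.

Fewer adults at the low dose with normal bacterial counts point to a metabolic contribution, and recovery at the high dose indicates that the inoculum was hiding it. If counts also fall, the mutant may simply grow or colonise poorly. Confirm hits by complementation. Call a pathway dispensable only if the low-dose confidence interval excludes a meaningful loss, and state the dose and diet.

This masking is known only for E. coli fatty acid degradation in Aedes aegypti, and its mechanism is inferred. Running both doses will check whether it applies to your flies.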